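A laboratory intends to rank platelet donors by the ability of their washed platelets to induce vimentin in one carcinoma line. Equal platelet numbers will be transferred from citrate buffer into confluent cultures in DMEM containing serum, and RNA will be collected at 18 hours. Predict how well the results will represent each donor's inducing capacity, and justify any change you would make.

The assay measures potency only after the test material has been exposed to conditions that might trigger it. When material can be used up before reaching the detector, the reading combines its original strength with its losses on the way.

Here the material is the platelets and the detector is the monolayer. DMEM contains about 1.8 mM calcium, which can blunt induction, probably by enabling activation before contact. Capacities may therefore be underestimated, and the line may be dismissed as too insensitive. If donors differ in their susceptibility, the ranking could also shift, although that is only a suspicion.

The laboratory should first titrate EGTA, adding it immediately before platelets at 2 × 10⁷/mL. A near-equimolar dose of 2 mM can increase vimentin induction, whereas more than 3 mM can almost remove it. This narrow range is an empirical finding with slight support, so 0, 1, 1.5, 2, 2.5 and 3.5 mM should each be tested with buffer, platelets and TGF-β. The dose that maximises platelet induction, while preserving baseline expression, TGF-β responsiveness and adhesion, should then be fixed for all donors.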